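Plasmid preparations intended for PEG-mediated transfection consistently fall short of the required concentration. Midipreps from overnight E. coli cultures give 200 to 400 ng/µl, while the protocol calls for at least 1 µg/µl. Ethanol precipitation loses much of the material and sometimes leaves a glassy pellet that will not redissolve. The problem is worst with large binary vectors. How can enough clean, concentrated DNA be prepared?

Scale up and dissolve the final pellet in less liquid. Your concentrations are normal for midipreps, particularly of low-copy binaries, and the glassy pellet is probably overdried DNA, sometimes with salt.

1. Use an anion-exchange maxiprep, preferably endotoxin-free, with 100 to 200 ml of LB culture for high-copy plasmids or 500 ml for low-copy ones. Double the lysis buffers for large cultures.
2. Elute with buffer warmed to 50 to 65 °C to improve recovery of large plasmids.
3. Add 0.7 volumes of room-temperature isopropanol and spin at 15,000 g for 30 minutes at 4 °C. For existing preps, first add 0.1 volume of 3 M sodium acetate, pH 5.2. Mark the pellet position and save the supernatant.
4. Transfer the pellet to a microtube, wash twice with 70% ethanol and air-dry for only about five minutes.
5. Add 0.5 µl of 5 mM Tris, pH 8, per expected microgram. Leave overnight at 4 °C without vortexing. Ten minutes at 50 °C helps stubborn pellets.
6. Check on a gel or by fluorometry, since RNA inflates absorbance readings.

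If precipitation still loses too much, use a centrifugal concentrator. For constructs you use often, move the cassette into a small pUC-based vector, which improves both yield and transfection.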